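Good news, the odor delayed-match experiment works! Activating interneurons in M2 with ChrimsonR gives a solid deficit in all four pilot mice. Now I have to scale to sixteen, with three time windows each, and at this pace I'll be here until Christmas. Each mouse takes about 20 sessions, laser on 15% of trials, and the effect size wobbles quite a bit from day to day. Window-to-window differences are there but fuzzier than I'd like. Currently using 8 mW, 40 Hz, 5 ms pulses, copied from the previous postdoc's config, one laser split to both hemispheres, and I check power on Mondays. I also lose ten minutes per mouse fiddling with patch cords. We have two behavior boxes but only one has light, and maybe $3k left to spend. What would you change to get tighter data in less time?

Before scaling, try 10 Hz, 2 ms pulses at 2 mW per side in your pilots. That can silence M2, which recovers slowly between pulses, whereas 40 Hz can leave inhibition that spills into the next window and blurs your comparison. The right rate depends on expression, so check 5, 10, 20, and 40 Hz with an optrode in awake mice and keep the lowest that gives nearly complete silencing. Try 4 and 8 mW if needed. If suppression lingers or you can't record, end each train about 300 ms before the next window.

Light the second box, since that could halve your calendar time. A 635 nm diode laser, splitter, and cords should fit within $3k. Keep each mouse in one box.

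Measure power at each cord tip daily, because splitter drift and dirty ferrules could explain the wobble. Fresh sleeves, cleaned ferrules, and cords left mounted should also cut the fiddling.

Then interleave all three windows in every session, with light on 30% of trials. Provided no-light accuracy holds, you'll need about ten sessions. Compare against same-day controls.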